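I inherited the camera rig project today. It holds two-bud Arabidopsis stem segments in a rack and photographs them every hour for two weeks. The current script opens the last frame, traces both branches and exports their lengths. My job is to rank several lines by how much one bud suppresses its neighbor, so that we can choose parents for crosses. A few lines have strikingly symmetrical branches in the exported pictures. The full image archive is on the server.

I could rank on longer length over summed length, the relative growth index, this afternoon. But what would symmetry tell me? The buds might have grown side by side, or one might have dominated until it stalled, leaving the other to draw level. Both give about 0.5, so I could select a strongly competing line as my weakest.

The script therefore needs to read earlier frames. One per day should do. I'll keep upper and lower buds identified throughout, plot their lengths against each other, and link the points chronologically. Then I'll tally, per line, diagonal tracks for joint growth, tracks along an axis for dominance, and tracks that bend sharply from an axis toward the diagonal for growth in turns.

For the bent ones, I want both lengths against time. Did the second bud wait until the first slowed? I'll also see whether the index climbed and then sank.

I have no idea whether these lines do this, and the pictures won't explain why a branch stops. If none hands over, I'll keep the last-frame ranking. Otherwise, I'll call a line weakly competing only where its buds grew together.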